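Cell biologists trace vanishing proteins by blocking digestion in lysosomes with bafilomycin and seeing where they collect. After long treatment, a Golgi protein can collect in the Golgi instead, probably because the drug also stalls its exit, so delivery to lysosomes is underestimated.

Neuroscientists apportion calcium entry by blocking one channel type at a time. But blocking N-type channels also weakens a coupled potassium current, widening the voltage spike and admitting more calcium overall. In both cases, one subtraction captures two processes.

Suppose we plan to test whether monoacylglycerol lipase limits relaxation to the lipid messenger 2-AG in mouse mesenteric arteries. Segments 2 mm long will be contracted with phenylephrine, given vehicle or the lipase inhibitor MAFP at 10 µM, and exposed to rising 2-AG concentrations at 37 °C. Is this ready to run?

Here the subtraction is between tension traces, and the possible second process is the artery's response to MAFP itself. Above 30 nM, it reportedly relaxes rat mesenteric arteries, although the evidence is thin. If mouse vessels behave likewise, the enzyme's importance could be overstated.

Unlike the potassium current, this relaxation has no known mechanism that could be blocked, so it sets a ceiling on the dose. Start at 30 nM for 40 minutes, which suffices to enhance 2-AG relaxation in rats. Before the main experiment, compare MAFP alone with vehicle in contracted mouse segments for a full curve's duration, and reduce the concentration if tension falls.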